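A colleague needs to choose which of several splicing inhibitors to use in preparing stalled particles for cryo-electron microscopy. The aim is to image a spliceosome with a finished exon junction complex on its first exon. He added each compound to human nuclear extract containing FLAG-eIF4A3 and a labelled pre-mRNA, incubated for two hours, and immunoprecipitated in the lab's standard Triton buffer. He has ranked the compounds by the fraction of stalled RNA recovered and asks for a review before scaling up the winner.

Ranking by recovery in mild buffer treats all captured RNA as carrying a finished complex, but eIF4A3 also associates with spliceosomes without clamping onto their RNA. A compound that arrests assembly at that stage could top his list and yield the wrong particles.

He should redo the ranking with 1% Empigen BB present during binding and all washes, keeping half of each reaction in the original buffer for comparison. Empigen strips away the loose association, while eIF4A3 locked shut by MAGOH–Y14 stays bound. No UV step is needed. Even tagged Y14, which is attached to RNA through eIF4A3, works in this detergent and makes a useful confirming bait if supplied before splicing starts.

For each stalled band, he should subtract tag-only background, divide by the input signal and multiply by the input fraction loaded. Uninhibited spliced mRNA will show how much genuine complex the detergent costs him, since recovery may not be complete. A stalled substrate with a 15-nucleotide first exon should fall to background. The compound to scale up is one giving strong Empigen-resistant recovery with both baits.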